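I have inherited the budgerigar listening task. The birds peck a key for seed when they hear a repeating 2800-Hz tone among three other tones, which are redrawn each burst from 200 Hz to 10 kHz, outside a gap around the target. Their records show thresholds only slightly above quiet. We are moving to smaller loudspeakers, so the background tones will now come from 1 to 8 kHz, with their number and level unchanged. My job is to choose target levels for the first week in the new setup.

I could add the density correction, 10 log10(old width/new width) in octaves outside the gap, but those few decibels assume the target will still stand out. I am packing a sparse random masker into three octaves around it. In people, that can undo easy segregation and cost about 20 dB despite the gap. The human evidence is thin, and I cannot assume the number holds for birds. Still, inaudible targets would cost them rewards and could look like lost training.

I will remeasure quiet thresholds on the new speakers. Next I will test each bird with three tones within a third of an octave of the target, at the usual level and timing. That threshold becomes my first guess for the narrow range, and I will start above it. Until then, I will leave room for a 20 dB rise within safe levels.

Before retiring the old speakers, I will interleave both ranges on them, plus a version matched in tones per octave. That will show whether bandwidth matters for these birds.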